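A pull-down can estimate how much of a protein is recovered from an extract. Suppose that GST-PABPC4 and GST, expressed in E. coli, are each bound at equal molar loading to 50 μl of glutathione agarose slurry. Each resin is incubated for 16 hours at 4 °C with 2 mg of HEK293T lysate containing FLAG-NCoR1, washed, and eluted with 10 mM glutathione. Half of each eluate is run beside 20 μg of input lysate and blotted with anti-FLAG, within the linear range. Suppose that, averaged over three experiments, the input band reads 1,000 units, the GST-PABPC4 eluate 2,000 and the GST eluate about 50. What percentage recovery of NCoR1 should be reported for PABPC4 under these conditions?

Within the linear range, band intensity is proportional to the amount of FLAG-NCoR1 loaded, so each lane must be scaled to the whole sample it represents.

The input lane contains 20 μg of the 2 mg offered to the resin, or 1%. The total input therefore corresponds to 100,000 units. Half of the GST-PABPC4 eluate gives 2,000 units, so the whole eluate contains 4,000 units, or 4% of the input.

Could NCoR1 simply be sticking to GST or agarose, perhaps through its FLAG tag? The GST control presents the same resin and the same molar amount of GST to the same tagged protein. It recovers only 100 units in total, or 0.1%, which is fortyfold less. Such sticking accounts for very little of the signal, and the short FLAG peptide is an unlikely ligand for PABPC4 itself.

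Subtracting background gives (4,000 − 100) ÷ 100,000 × 100 = 3.9%. Report that GST-PABPC4 recovered about 4% of the input NCoR1, compared with 0.1% for GST alone.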